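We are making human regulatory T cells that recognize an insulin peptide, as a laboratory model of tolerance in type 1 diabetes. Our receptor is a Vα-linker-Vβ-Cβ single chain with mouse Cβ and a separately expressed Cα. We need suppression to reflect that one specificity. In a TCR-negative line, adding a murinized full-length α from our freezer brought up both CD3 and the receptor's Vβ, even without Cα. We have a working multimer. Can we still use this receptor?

Repeat the experiment with a full-length β chain competing for the α. Without one, nearly any α will escort your construct to the surface, whereas your Tregs will contain both their own β and the supplied Cα. Much of your signal may disappear with competition. Pick a nonparental β from a different Vβ family so that it neither recreates the insulin receptor nor stains as your construct.

Replace the freezer α as well, since murinized chains pair too readily with mouse Cβ. Use the parental α and several unrelated α chains, all fully human.

Next, introduce a CDR3α point mutation into the scTCR, and confirm that with Cα it keeps surface expression but loses multimer binding. Any binding that intact parental α restores then shows Vα replacement, the event that could give your Tregs new specificities.

For both original and mutant, set up replicate wells with no partner, Cα only, α only, α with β, α with Cα, and α with both. Read multimer and the scTCR's Vβ. CD3 cannot reveal mispairing once αβ receptors assemble, and Vβ cannot once Cα is supplied.

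Summarize Vβ fluorescence as (α with β − no partner)/(Cα only − no partner). This is an unvalidated guide without a threshold, so weigh it against variation between wells. Keep the receptor if the value is low, the mutant regains little binding, and the original binds strongly amid all its competitors.

Then test primary Tregs with the mutant plus parental α, using mutant plus Cα as background. Measure staining and function with graded peptide doses and with cells that process the antigen themselves, as saturating peptide exaggerates small effects. This check matters because the approach rests on little evidence, and a clean cell line can hide residual replacement.

If replacement remains, try tethering Vα to the linker's C-terminal end with a disulfide and retest before abandoning the receptor.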